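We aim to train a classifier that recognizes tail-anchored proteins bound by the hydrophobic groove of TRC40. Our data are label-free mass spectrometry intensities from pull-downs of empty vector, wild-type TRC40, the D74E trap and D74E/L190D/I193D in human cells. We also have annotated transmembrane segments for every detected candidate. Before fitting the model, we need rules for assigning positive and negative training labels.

First, withhold a negative label from any candidate retained by L190D/I193D until it has been tested with the opposite-charge mutant. The aspartates can alter groove selectivity, excluding ordinary clients while retaining golgins with a central transmembrane histidine. Labeling every retained protein negative could teach the classifier to reject real clients with that feature.

The remaining work will proceed in this order.

1. We will flag central histidines as predicting retention, without extending the rule to lysine or arginine, which are untested. Separately, we will record mean Kyte–Doolittle hydropathy. Values around or above 2.05, that of Sec61β, favor trapping, with exceptions.
2. We will repeat the four pull-downs with D74E/L190K/I193K added, using ultracentrifuged cytosol without detergent or crosslinker.
3. For proteins enriched over empty vector, we will calculate (client/bait in the mutant) divided by (client/bait in D74E), examining gains as well as losses. Blots will confirm the calls, since an ordinary client may shift only about twofold by mass spectrometry.
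4. Proteins lost with aspartates will be positives. Those retained with aspartates but lost with lysines will be provisional, charge-sensitive positives. Those retained with both will be held out as possibly binding another way, such as through chaperoning.
5. We will check by immunofluorescence that trapped proteins become diffuse, use digitonin washout to test whether that pool is cytosolic, and ask whether the groove mutations restore localization.
6. We will measure client levels after joint TRC40 and WRB depletion and store the outcome separately. It will not set labels, because a protein with a backup route can still require the groove for trapping.

The electrostatic explanation is a hypothesis drawn from a few related golgins with overexpressed bait. We will mutate flagged histidines before interpreting that feature mechanistically, and will describe the model as predicting binding, since co-purification does not prove targeting.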